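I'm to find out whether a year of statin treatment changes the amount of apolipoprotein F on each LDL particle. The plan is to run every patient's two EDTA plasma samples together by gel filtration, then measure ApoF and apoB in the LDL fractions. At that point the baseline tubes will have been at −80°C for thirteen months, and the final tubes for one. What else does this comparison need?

Running the pairs together won't equalize their time in the freezer. Experience at the bench says the LDL peak is about a fifth short of ApoF after six months and keeps losing it. My baselines would read low while the one-month samples would be fine, so I could credit the statin with a rise caused by storage.

I need the ELISA to continue past albumin, so that it catches the 96 kDa ApoF peak that develops in stored plasma. I'll locate that region with size standards, total concentration times volume within each peak, and add it to the LDL peak. Dividing that sum by apoB in the whole LDL peak, both in moles, gives ApoF per particle.

The addition assumes that the new peak came off LDL. That is likely, but the sum isn't shown to equal the value before freezing, and my time points differ in age. For future patients I'll run each sample within two months. For these pairs, I'll report summed estimates and state the storage mismatch beside them.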